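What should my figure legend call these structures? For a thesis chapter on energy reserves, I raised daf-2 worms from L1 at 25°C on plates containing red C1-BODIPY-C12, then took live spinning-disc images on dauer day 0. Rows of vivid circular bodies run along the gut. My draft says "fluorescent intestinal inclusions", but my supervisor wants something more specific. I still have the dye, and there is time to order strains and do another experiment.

Best answer: Write "C1-BODIPY-C12-labelled lipid droplets in live day 0 daf-2 dauers fed the dye from L1". You may read that this probe's brightest targets are gut granules. That holds for late non-dauer larvae, but applying it to your animals would misname most of the signal, since droplets dominate in newly formed daf-2 dauers.

Spend your extra experiment on a daf-2; glo-4 strain, in which gut granules are missing. Label it exactly as before and image it next to daf-2 on dauer day 0 without altering the acquisition settings. An L4 control won't settle the question, because the labelling depends on stage. Seeing the same rows in both strains means granules account for little of your picture. If the double mutant loses them, they were probably granules, so change the legend and show droplets by fixed staining.

For positive evidence, look for CGI-58::GFP at the surface of the red bodies. The assignment has only narrow support so far, so repeat the checks before extending it to older dauers, starvation- or pheromone-induced dauers, or Nile Red.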